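Glance at the long nerve branches in an ageing, poorly flying mutant fruit fly and you might pronounce them healthy. Their synapses may be deteriorating all the same, because the usual stain shows only membrane. A container can remain visible after its working contents have gone.

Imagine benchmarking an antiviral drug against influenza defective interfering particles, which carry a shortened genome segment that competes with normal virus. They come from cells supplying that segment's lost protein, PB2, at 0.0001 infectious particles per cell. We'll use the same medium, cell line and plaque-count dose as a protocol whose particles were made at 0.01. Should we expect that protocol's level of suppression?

This dose also counts containers, and such counts promise too much whenever empty ones qualify. The particles are our branches and the shortened segment our synapses. A weak benchmark would make the drug look unduly good.

With PB2 provided, particles need no shortened segment to form plaques or clump red cells. Very sparse inoculation can yield normal counts but much less interfering RNA, probably because particles lacking it multiply. Suppression may be over tenfold weaker, although the evidence is limited.

Before benchmarking, measure the shortened RNA against two essential segments. Then test suppression in cells that lack PB2, using 0.01 challenge particles per cell, and set the dose from that result.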